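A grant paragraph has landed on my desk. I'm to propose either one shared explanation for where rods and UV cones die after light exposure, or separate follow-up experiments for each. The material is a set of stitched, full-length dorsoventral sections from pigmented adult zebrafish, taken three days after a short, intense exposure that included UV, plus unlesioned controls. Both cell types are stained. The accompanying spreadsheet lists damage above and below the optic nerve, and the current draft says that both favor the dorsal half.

The argument for a shared explanation rests on both lesions really being dorsal, and the spreadsheet can't establish that. The nerve lies ventrally, so a central rod band can sit above it while falling mostly in the ventral half. The divider alone could have produced the agreement, and normalizing side lengths wouldn't undo it.

I'll return to the images, trace each arc from the ventral to the dorsal margin, and split its length L at L/2. Each subtype gets its own borders, a and b, along that trace. UV cone borders should be sharp, while for rods I'll require at least 50% less rhodopsin than at matching control positions. Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). I'll compare these within fish as percentages of L/2, then shift the midpoint by my tracing error to see whether the directions hold.

If rods lean ventrally and UV cones dorsally, I'll propose separate follow-ups. Either way, position alone won't let me claim intrinsic susceptibility.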